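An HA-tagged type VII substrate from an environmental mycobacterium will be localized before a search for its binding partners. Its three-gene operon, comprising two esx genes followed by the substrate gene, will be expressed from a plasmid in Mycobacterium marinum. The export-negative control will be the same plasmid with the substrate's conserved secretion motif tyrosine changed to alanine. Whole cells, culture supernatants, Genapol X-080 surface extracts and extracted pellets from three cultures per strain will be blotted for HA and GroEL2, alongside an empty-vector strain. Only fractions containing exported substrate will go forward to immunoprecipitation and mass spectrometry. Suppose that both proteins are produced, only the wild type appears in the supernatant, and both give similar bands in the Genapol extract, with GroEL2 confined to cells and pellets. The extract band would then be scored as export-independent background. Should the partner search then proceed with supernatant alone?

Failed expression cannot explain the mutant's absence from the supernatant, because both proteins are produced. Lysis is an unlikely source of either the supernatant or the extract signal, since GroEL2 stays in cells and pellets, and the empty-vector strain will expose any antibody cross-reaction. The supernatant therefore contains substrate whose release depends on the tyrosine, and it is a sound place to seek partners.

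Scoring the extract as background requires something more, namely that the mutant cannot reach the cell surface. Does its absence from the medium establish that? Crossing the envelope and being shed from it are separable events, and the mutant has been called export-negative only on the strength of a conserved motif. Type VII substrates commonly travel as complexes, and the two Esx proteins expressed alongside this one may supply secretion signals of their own. A single substitution could therefore leave enough export to populate the surface while abolishing detectable release.

Similar extract bands would then have two explanations. Genapol might solubilize unexported protein associated with the envelope, which a soluble marker such as GroEL2 would not reveal. Alternatively, both proteins might really be on the surface, as their recovery in a mild surface extract without GroEL2 would ordinarily suggest. Three cultures per strain can show that the pattern is reproducible, but both explanations predict the same pattern.

If the second is right, the scoring rule would discard a real exported pool. Partners that hold the substrate at the surface could be missing from the mass spectrometry, and a plausible list of soluble partners would give no hint of the omission.

The blots leave this possibility open without proving it, so the search should not yet be restricted to supernatant. That work can begin, but the extract should be scored as unresolved while intact cells of both strains are tested for protease accessibility, with GroEL2 monitored for protection and lysed cells confirming digestion. If the extractable substrate is accessible on intact cells, the extract should go forward too.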